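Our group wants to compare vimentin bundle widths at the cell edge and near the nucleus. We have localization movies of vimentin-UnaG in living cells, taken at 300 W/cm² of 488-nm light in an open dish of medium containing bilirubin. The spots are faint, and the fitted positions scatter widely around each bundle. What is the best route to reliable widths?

Most people would raise the laser power, but that hastens off-switching and harms cells. Remove oxygen instead, since dim events inflate your widths. Although UnaG darkens by photo-oxidation, it still blinks with a scavenger, staying on roughly five times longer and yielding more photons. Supplement phenol-red-free, high-glucose DMEM (75 mM HEPES, pH 8, 2% w/v glucose) with fresh glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM). This also limits light damage during sessions of up to 15 minutes. Survival evidence covers only Cos7, so watch your cells' internal movement for several hours afterwards.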